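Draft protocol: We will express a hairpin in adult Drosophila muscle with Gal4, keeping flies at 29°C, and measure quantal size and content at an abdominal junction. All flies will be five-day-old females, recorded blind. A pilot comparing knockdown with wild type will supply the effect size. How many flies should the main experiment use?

Comments: Age differences are the usual worry with adults, but your flies are all five days old.

The pilot's groups differ by an entire expression system, however. When a control lacks the delivery machinery too, anything that machinery does is counted as the specific effect. Certain fluorescent protease probes, for example, label serum albumin even with their reactive group disabled, for reasons nobody has established. Total fluorescence then overstates protease activity.

Your pilot likewise adds Gal4's effect to the hairpin's. In larvae at 30°C, muscle drivers alone can shrink quanta by 35–40% and lift quantal content by roughly 50%, through an unknown mechanism. Adults may differ, but a similar shift could inflate your effect size and leave you with too few flies. It could also hide a knockdown that cancels the rise. Driver and driverless animals must be treated as separate baselines before you calculate anything.

1. Add heterozygous driver flies carrying a neutral hairpin, reared alongside the rest.
2. Compare them with wild type to learn whether adults show the offset.
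3. Base sample size on the variance in these flies and the smallest worthwhile departure from them. Don't also require a difference from wild type.
4. Reserve flies for a 25°C repeat with knockdown verified, since heat combined with receptor impairment can make larval compensation fail.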